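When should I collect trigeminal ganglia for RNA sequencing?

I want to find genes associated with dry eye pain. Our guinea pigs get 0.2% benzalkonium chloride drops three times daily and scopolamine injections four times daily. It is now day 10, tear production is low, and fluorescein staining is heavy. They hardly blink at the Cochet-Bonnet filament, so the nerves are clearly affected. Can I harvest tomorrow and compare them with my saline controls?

Best answer: Wait until about day 21, and confirm hypersensitivity before harvesting. Tomorrow's tissue would come from animals with numb, acutely injured corneas, so your "pain genes" could largely reflect injury.

This regimen produces two phases. Near day 10, corneas are swollen, sometimes ulcerated, and almost insensitive. By day 21, despite unchanged dosing, the swelling and ulcers have mostly cleared and the corneas are hypersensitive. Today's numbness does not imply lasting denervation.

Keep giving both agents until collection. Have your veterinarian monitor the eyes against agreed humane endpoints, because some ulcers worsen. On day 21, start the filament at 60 mm and shorten it by 5 mm until two of three touches produce a blink. Expect roughly 50 mm in model animals and 25–30 mm in controls. Harvest when sensitivity exceeds that of controls, edema and ulcers have largely resolved, and staining and low tear production persist. Otherwise, review welfare and retest later.

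This timing rests on limited evidence from one laboratory, so let your own measurements confirm the date.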